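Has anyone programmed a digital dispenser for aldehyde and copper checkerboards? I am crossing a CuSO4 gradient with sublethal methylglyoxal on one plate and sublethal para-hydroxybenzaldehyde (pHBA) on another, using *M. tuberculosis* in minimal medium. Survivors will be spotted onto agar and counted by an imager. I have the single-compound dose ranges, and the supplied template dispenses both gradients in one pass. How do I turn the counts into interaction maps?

Program two versions of each checkerboard, one with aldehyde dispensed 24 hours before copper and one with both dispensed together. The template varies concentration while fixing timing, and timing can flip the sign of the interaction. Expect methylglyoxal to sensitize in the single pass but protect when dispensed early. Expect pHBA to sensitize when dispensed early, while the single pass appears to make it protective. A finer concentration grid cannot replace the missing schedule.

Seed all plates together and deliver copper at the same time, diluting methylglyoxal freshly for each dispense. Every plate needs untreated wells, a copper-only row and an aldehyde-only column. Spot dilutions from undiluted to about 10⁻⁶.

Color each combination well by I = log10(combination / aldehyde only) − log10(copper only / untreated), using controls at the corresponding doses. Negative regions mark sensitization, and positive regions mark protection. Flag counts below detection as bounds, and never average across schedules.

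These expectations rest on one strain background, and the magnitude of protection is unknown, so repeat the maps with independent cultures.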